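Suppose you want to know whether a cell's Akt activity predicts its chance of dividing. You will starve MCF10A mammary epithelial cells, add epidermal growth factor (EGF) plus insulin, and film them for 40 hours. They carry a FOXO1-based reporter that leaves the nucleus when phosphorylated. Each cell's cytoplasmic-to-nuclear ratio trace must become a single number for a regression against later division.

The initial rise makes a misleading predictor. In starved MCF10A cells given EGF plus insulin, this reporter takes about an hour to become Akt-specific, so the regression would credit Akt with a signal that cannot be assigned to it alone.

Pretreat parallel wells for 30 minutes with vehicle or titrated doses of either Akt inhibitor, MK2206 or ipatasertib, and find when each suppresses the response. Discard at least the first hour. Use each cell's median ratio over a fixed window within that period, ending before divisions begin, as the predictor.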